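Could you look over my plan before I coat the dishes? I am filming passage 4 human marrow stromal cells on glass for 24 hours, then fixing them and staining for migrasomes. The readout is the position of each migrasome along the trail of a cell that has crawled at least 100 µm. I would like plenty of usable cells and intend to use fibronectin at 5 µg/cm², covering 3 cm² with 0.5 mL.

Go ahead with fibronectin. Choosing a coating for migration becomes a problem when the goal is total migrasomes per cell, because stationary stromal cells also make them as their edges retract, and poly-L-lysine can then yield more. Your readout uses only the trails of crawling cells, so that route contributes nothing you would score.

Prepare 5 × 3 / 0.5 = 30 µg/mL fibronectin. Seed lightly so that trails rarely cross, fix at 24 hours as planned, and match each trail to its recorded track.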